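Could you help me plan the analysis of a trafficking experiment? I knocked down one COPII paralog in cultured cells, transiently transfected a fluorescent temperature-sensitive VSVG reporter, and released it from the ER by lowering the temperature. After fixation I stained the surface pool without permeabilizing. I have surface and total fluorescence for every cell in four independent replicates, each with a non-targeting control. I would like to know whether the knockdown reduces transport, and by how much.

Measure the effect separately at low, medium and high cargo expression, and keep the brightest cells. The remaining paralog can probably handle a modest load, so lost export capacity may show mainly in cells making a lot of cargo. Most cells make modest amounts, which means that one average, even after matching expression, can look negative.

1. Retain all healthy, cargo-positive cells, including those with no surface stain. Check that your exposures did not saturate the detector. If surface signal levels off, titrate the antibody to rule out a staining limit, but do not cap expression there, since export may be becoming limiting.
2. Subtract background from both channels and divide surface by total fluorescence to get each cell's transport.
3. Fix class boundaries on total fluorescence before comparing conditions. There is no established cutoff, so start by calling the top fifth of controls high and splitting the rest into low and medium. Use identical boundaries for all conditions within a replicate, aiming for at least 50 to 100 cells per class, condition and replicate.
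4. For each class and replicate, calculate R = median knockdown transport / median control transport. Percentage inhibition is 100 × (1 − R).
5. Report every class, with high expressers named in advance as the main comparison. Across replicates, test log R against zero, then do the same with log R(high) − log R(low) to assess load dependence.

Next, plot transport against expression and look for curves that separate as load rises. Confirm that the conclusion survives moving the cutoff and that expression within each class is similar between conditions. If bright cells are scarce, image more before declaring no effect. Depleting both paralogs provides a positive control at ordinary loads.

For SEC23A, expect roughly 10% inhibition in modest expressers and 30% in high ones, though the evidence for those sizes is thin. A defect at high load does not establish one for endogenous cargo.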